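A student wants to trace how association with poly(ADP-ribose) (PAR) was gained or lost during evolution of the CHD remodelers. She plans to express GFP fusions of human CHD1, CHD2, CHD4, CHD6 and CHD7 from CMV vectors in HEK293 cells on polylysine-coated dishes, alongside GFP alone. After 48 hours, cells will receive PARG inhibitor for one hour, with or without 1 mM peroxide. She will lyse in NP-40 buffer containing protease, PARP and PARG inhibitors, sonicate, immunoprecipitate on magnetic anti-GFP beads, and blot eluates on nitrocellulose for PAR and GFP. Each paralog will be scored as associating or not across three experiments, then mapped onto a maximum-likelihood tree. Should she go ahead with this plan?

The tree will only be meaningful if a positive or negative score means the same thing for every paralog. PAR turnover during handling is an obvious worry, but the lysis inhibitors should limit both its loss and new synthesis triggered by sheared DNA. Poor expression or transfer of the largest fusions would show on her GFP blot, and indirect binding is acceptable while she calls the trait association.

Which assumption does that leave untested? Each paralog is offered only the PAR made by its own dish of cells, and she never measures that supply. An empty eluate lane looks the same whether the protein ignored the polymer or had none to bind. Reasoning identifies this gap, but it does not say that any construct will fall into it. That warning comes from limited experimental evidence on CHD6: cells overexpressing it make very little PAR after peroxide, even with PARG inhibited. The cause is uncertain, and it is not a general family trait, since CHD4 preserves induction. Her comparison therefore risks recording an effect on PAR production as an evolutionary loss of association, and replication would only repeat the error.

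I would have her make two changes before mapping anything. First, compare total PAR in lysates from all five fusions against GFP alone, with and without an hour of 1 mM peroxide in the presence of PARG inhibitor. Second, wherever induction collapses, supply the ligand by incubating extract with biotin-PAR beads and blotting for GFP. A negative counts only if GFP-CHD4 binds in parallel while biotin-only beads and GFP alone stay clean.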